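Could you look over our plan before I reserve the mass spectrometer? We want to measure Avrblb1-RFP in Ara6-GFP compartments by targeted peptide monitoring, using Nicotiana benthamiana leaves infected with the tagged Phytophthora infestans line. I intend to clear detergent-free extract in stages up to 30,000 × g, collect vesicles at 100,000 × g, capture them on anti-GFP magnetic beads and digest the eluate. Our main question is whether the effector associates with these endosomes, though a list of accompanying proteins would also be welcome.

Make the 30,000 × g pellet your main sample. Avrblb1 co-purifies with Ara6 predominantly from that fraction, possibly because it travels in larger compartments. Recovery from the subsequent 100,000 × g pellet is weak, and a sensitive instrument cannot restore what you have thrown away.

1. Keep the extract cold and free of detergent. Filter it, then clear it at 1,000 × g for 10 min and 16,000 × g for 40 min. You need both spins to obtain the fraction I mean.

2. Centrifuge the supernatant at 30,000 × g for 1 h and gently resuspend the pellet.

3. Since you would like an inventory, spin the remaining supernatant at 100,000 × g for another hour. Captures from this pellet still contain some effectors and many host proteins. Handle it separately.

4. Pre-clear each suspension for 1 h with 20 μL of control beads. Transfer it to 20 μL of anti-GFP beads, incubate overnight at 4 °C, then wash and elute.

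5. In parallel, process Ara6-GFP leaves infected with a line whose RFP-tagged effector remains outside host cells. This is your negative control.

6. Blot a little of each eluate before digestion. You want bait and Avrblb1 retained, with the extracellular control and the endoplasmic reticulum, Golgi and chloroplast markers undetectable. Don't choose a fraction by its input lane. Both crude pellets contain Ara6 and Avrblb1, and crude material carries those contaminants as well.

7. Digest eluates representing equal amounts of leaf. Monitor Avrblb1 and bait peptides, along with RFP peptides so that you can compare directly with the negative control.

Book the targeted runs for the 30,000 × g captures and their controls, and submit captures from both pellets for the broader protein list.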